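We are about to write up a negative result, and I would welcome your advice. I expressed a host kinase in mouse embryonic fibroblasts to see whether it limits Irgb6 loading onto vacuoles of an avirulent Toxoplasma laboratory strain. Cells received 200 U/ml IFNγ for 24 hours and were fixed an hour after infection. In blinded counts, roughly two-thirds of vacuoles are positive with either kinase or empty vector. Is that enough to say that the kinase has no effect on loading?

The detail that stands out is 200 U/ml, which can be several hundred times the dose needed for detectable loading. Irgb6 and its partners may then be plentiful enough to outrun your kinase. Having two-thirds positive does not rule this out, because counts can level off well short of 100%. A vacuole can also lose most of its Irgb6 and still be counted.

For now, report an unchanged positive fraction at that dose, with loading unresolved. Then proceed as follows.

1. Give control fibroblasts 0, 0.1, 0.3, 1, 3, 30 or 200 U/ml for 24 hours. Follow Irgb6 abundance by immunoblot and loading by microscopy.
2. Take forward doses from the ascending portion, above all the lowest with trustworthy staining, together with 200 U/ml. Look around 0.3 U/ml, since inhibition may already be hidden by about 3. These figures rest on slender evidence for one kinase, so defer to your titration.
3. Run vector, active kinase and a catalytic mutant side by side at every chosen dose, making sure that they contain similar amounts of Irgb6.
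4. Find vacuoles by phase contrast, initially 20–40 per condition per experiment. Only then measure Irgb6 intensity, subtracting background and using a single exposure that saturates nothing. Show the distributions as well as percent positive.
5. Within each experiment and dose, take the reduction as 1 − (mean active intensity / mean control intensity). Calculate confidence intervals across experiments.
6. Look for Irgb6 phosphorylation, for instance with a phosphospecific antibody verified in Irgb6-deficient cells. It can be present despite apparently normal loading. If available, include a known partial inhibitor to demonstrate sensitivity.

If only the active kinase thins the coat, and the difference wanes with more IFNγ, strong induction probably masked its action. If coats are equally bright over the whole responsive range, write up the negative with confidence.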